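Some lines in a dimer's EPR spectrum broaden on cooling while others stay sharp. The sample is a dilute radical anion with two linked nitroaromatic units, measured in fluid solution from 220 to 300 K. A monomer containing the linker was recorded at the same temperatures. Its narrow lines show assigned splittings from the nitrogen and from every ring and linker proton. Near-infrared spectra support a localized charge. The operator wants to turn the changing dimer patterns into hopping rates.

Use a standard two-site exchange simulation with the monomer's measured couplings and line widths. Selective broadening is expected, because lines whose positions change most when the electron hops are broadened most.

Extra work is needed when a monomer's apparent width conceals proton couplings. Hopping averages those couplings, so treating them as fixed broadening can spoil the fit or inflate the rate. They must then be measured by ENDOR and exchanged explicitly, with the residual width refitted. In this sample, every proton already gives a resolved splitting. ENDOR is unnecessary, and the measured width can be used directly.

1. Fit the monomer at each temperature to obtain its nitrogen couplings, proton couplings and line width. Confirm that neither modulation amplitude nor microwave power is broadening the lines.

2. Build two equivalent sites, each carrying the full set of monomer couplings. Let each nucleus couple only while the electron occupies its site. Do not halve the couplings yourself, since the simulation performs the averaging.

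3. Fix the width at the monomer's value for that temperature, and fit only the rate k to the dimer. Check that both the sharp and the broad lines are reproduced. Toward fast exchange, the added broadening follows 1/T₂ ≈ Δω²/(8k), where Δω is the angular frequency difference between sites.

4. Move k above and below its best value until the root-mean-square deviation rises by 5%. Report those rates as a guide to the uncertainty.

5. Measure a fully delocalized dimer of similar size in the same solvent. Exclude temperatures at which it broadens, because slow tumbling could be mistaken there for slower hopping.

6. Plot ln(k/T) against 1/T for the remaining temperatures. Multiply the slope by −R to obtain the activation enthalpy.

The near-infrared spectra already support a hopping description, so these rates can be reported in the usual way.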